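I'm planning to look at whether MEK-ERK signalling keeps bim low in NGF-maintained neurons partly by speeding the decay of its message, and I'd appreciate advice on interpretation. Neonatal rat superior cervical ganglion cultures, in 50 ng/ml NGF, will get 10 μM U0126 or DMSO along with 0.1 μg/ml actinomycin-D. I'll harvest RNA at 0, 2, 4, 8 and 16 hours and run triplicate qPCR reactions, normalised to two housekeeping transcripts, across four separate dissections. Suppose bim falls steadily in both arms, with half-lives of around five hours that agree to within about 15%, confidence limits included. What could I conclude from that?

You could conclude that MEK-ERK signalling does not appreciably speed bim mRNA decay under these conditions. At steady state, message level is proportional to half-life, so a difference of at most 15% could raise bim by only about 15%. A doubling through stabilisation alone would need the half-life to go from five hours to ten, which your limits would exclude.

Could actinomycin-D have hidden an effect by interfering with U0126? That is unlikely. Actinomycin binds DNA, whereas U0126 inhibits existing MEK protein directly and needs no transcription to do so. ERK phosphorylation should fall within tens of minutes, early in a chase spanning about three half-lives. The usual route from ERK to message stability, phosphorylation of RNA-binding proteins already in the cell, would also remain available.

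The steady decline in both arms gives you real decay rates to compare, and four dissections provide proper biological replication. If U0126 raises bim mRNA substantially when transcription is left running, increased production of the message would be the natural explanation.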